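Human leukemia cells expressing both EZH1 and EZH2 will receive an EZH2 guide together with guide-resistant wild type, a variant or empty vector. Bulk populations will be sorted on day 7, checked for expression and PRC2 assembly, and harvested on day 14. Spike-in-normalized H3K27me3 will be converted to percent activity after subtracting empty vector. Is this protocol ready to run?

**Comments.** Clonal variation, the customary worry with knockouts, is avoided by using bulk populations.

However, the subtracted control is itself heavily perturbed, and such controls can acquire activity that masks the treatment's. High-dose D-serine, meant as an inert comparison for L-serine, also lengthens yeast survival for unknown reasons, making L-serine seem less helpful. Here empty vector retains extra methylation, probably through EZH1, so weak variants could be written off.

EZH1 protein increases after knockout, and rescue lowers it whether or not the EZH2 works. The zero must share that lowered background, so amend the protocol:

1. Add a catalytically dead rescue, such as Y731F, checking isoform numbering.
2. Confirm its expression and assembly, and blot EZH1 in every arm.
3. Report empty vector separately.
4. Score each replicate as 100 × (variant − dead)/(wild type − dead).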